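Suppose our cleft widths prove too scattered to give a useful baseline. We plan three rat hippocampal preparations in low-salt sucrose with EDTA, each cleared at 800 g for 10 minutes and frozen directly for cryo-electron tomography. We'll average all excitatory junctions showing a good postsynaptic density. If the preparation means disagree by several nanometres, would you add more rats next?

A single average assumes a single population. When processing leaves some structures more complete than others, their shifting shares can look like random variation, and replication won't remove the resulting bias. Your homogenizer leaves some postsynaptic sides sealed and others as open patches. Batches rich in patches will tend to read high, which you might mistake for differences between animals.

As a provisional guide, open-patch synaptosomes can have 40 nm clefts even with a good density, whereas sealed terminals, at about 32 nm, lie close to the intact 31 nm. The reason isn't established.

So reanalyse before using more rats. With widths hidden, inspect each postsynaptic membrane throughout its depth and sort it as open, sealed or uncertain. Recalculate by class within each preparation. If mixture explains the disagreement, it should shrink. Use the sealed class as your baseline once it agrees with intact synapses.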